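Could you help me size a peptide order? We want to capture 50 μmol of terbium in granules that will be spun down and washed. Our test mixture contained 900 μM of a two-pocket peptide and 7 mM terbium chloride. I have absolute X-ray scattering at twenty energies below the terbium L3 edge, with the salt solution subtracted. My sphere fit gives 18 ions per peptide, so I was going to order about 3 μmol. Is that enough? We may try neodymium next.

Hold the order, because it could be nearly ten times too small. A uniform sphere credits the peptide with all the terbium in a granule, including accumulated salt that your subtraction leaves behind and washing may remove. Your mixture also supplied fewer than eight ions per peptide, so 18 is impossible if most of the peptide aggregated.

1. At every q, solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R using terbium's anomalous scattering factors. Confirm that I_R ≥ I_C²/I_S.

2. Make the essential change by filling your spheres with three intermixed components: peptide·Tbₓ, peptide-free TbCl₃ and water. Give them volume fractions φ₁, φ₂ and 1 − φ₁ − φ₂, and use lognormal radii.

3. Compute nᵢ = φᵢdᵢN_A/Mᵢ from each solute's mass density and formula mass, converting to Å⁻³. With Zᵢ electrons per formula, Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂) and n_Tb = xn₁ + n₂.

4. Fit I_S = Δρ²P, I_C = Δρ·n_Tb·P and I_R = n_Tb²P at once. In P = rₑ²N⟨V²F²⟩, rₑ is the classical electron radius, N the particle concentration, V the sphere volume and F its normalized amplitude. Free x, N, both densities, both fractions, the mean radius and the width.

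5. Take x as your capacity. Step through fixed values, refit the rest and inspect chi-squared under different plausible bounds, since scattering alone cannot settle which phase holds the metal.

6. Make sure x times the aggregated peptide concentration stays within 7 mM.

7. Pellet, wash and redisperse some granules, then measure terbium by ICP-OES and peptide by ultraviolet absorbance. Use that ratio if x is loose. Support for the salt phase is limited and indirect, so do this before spending money.

8. Divide 50 μmol by x and by the fraction of peptide recovered. If x is near two, you need at least 25 μmol.

For neodymium, go straight to pellet analysis. Its edge lies below 7 keV, where absorption can make concentrated samples unmeasurable.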